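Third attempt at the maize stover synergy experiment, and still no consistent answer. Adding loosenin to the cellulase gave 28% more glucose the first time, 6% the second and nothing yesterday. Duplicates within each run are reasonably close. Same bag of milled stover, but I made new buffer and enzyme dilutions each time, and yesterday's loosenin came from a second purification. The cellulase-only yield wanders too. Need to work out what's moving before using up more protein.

Since the cellulase-only yield wanders too, my best bet is that the baseline digest is changing between runs. Close duplicates point to something prepared once per run, and the second purification can't explain the drop from 28% to 6%. I'll first plot absolute glucose for all three runs. If the loosenin values held steady while the controls rose, the 28% probably reflects a poor control.

The first suspect is the cellulase dilution, because viscous stocks pipette badly and dilute enzyme is lost on plastic. I'll weigh out the stock and dilute it just before use in buffer with BSA, keeping 0.5 to 1 mg/ml in all digests. Next is the stover, since fines settle in the bag and digest faster. I'll mix the whole bag, then sieve, wash and dry enough for the series. Third is pH, which stover can shift, so I'll make one batch of 50 mM acetate at pH 5.0 and check the slurry before and after digestion. Adding 0.02% azide will stop microbes consuming the glucose.

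To separate these without using loosenin, I'll run three independent cellulase dilutions on both stover and Avicel, in triplicate, on three days, sampling at 4 and 24 hours. Differences that follow the dilution implicate enzyme handling, while drift on stover alone implicates the substrate or its pH. If both substrates move together by day, I'll check temperature, mixing and evaporation. A frozen glucose standard and a spiked digest will catch assay drift.

Once the baseline repeats within about 5%, I'll compare both loosenin preparations in one run, if any of the first remains, matched for concentration and buffer. Controls will be equal extra BSA, loosenin alone and stover alone, with cellulase low enough to keep conversion well short of its plateau. If only the first preparation works, I'll check both on a gel and by paper weakening. If neither beats BSA, the original boost was probably lignin blocking or enzyme protection.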